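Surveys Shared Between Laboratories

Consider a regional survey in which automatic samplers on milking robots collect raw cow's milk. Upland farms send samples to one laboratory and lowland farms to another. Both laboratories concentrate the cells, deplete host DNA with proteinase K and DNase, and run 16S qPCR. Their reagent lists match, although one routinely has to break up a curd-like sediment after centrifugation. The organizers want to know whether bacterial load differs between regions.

The curd-like sediment at only one site suggests that the laboratories use their reagents in different orders. Untreated milk deposits clotted casein with its cells. EDTA added beforehand binds the calcium that helps hold casein micelles together, preventing the clot.

Briefly applying EDTA to the sediment is not equivalent, even when the amount seems chemically sufficient. Expect only a quarter to a third as much 16S signal, probably because remaining casein interferes with proteinase K. Here, that deficit could pass for a regional difference.

Both sites should therefore combine each 45 mL sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before any centrifugation. They should then spin for 20 minutes at 13,000 × g and 4 °C, confirm that no clot has formed, and use identical downstream steps.

Because the size of the effect rests on little evidence, existing results should not be corrected by a fixed factor. The sites should instead exchange split samples and test both orders, including blanks and diluted templates, before comparing regions.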